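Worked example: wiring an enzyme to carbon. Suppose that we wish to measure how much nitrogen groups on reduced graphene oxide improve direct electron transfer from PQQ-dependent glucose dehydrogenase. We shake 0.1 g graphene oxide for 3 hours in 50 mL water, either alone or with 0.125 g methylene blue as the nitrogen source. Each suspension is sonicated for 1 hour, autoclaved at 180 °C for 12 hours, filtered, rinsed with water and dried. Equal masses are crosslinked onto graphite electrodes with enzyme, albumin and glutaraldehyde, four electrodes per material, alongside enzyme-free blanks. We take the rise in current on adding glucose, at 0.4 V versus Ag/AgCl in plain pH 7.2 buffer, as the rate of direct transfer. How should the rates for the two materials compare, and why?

Nitrogen groups could improve conductivity and enzyme orientation, so we might expect faster direct transfer on the treated carbon. First, however, we must ask whether anything else could carry the electrons.

Methylene blue is itself a redox mediator. It can accept electrons from the reduced enzyme, and its formal potential, roughly −0.2 V versus Ag/AgCl, means that an electrode at 0.4 V readily reoxidises it.

Would enough remain to matter? We started with more dye than graphene oxide by mass. This flat, cationic molecule adsorbs strongly to the sheets, water rinses it off poorly, and heating to 180 °C cannot be assumed to destroy it or its redox-active derivatives. If just 1% of the roughly 0.4 mmol survived on the carbon, an illustrative 30 µg coating would hold about a nanomole. Cycling only once a minute, with two electrons per cycle, that could carry roughly 3 µA. Even a small residue could therefore rival the current we hope to measure.

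The controls do not separate these routes. The dye-free carbon lacks both the nitrogen groups and the mediator, while enzyme-free blanks should stay silent either way, because mediated glucose oxidation also needs enzyme. Using plain buffer does nothing about dye already in the film.

We should look for a dye redox couple by cyclic voltammetry and see whether catalysis begins at its potential. We should also test dye-free reduced carbon with methylene blue adsorbed afterwards, and prepare doped carbon from a source that is not a mediator, such as urea.

The methylene blue material will probably give the larger glucose current, but mediation could explain much or all of the increase. The two rates of direct transfer cannot be compared from this measurement.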